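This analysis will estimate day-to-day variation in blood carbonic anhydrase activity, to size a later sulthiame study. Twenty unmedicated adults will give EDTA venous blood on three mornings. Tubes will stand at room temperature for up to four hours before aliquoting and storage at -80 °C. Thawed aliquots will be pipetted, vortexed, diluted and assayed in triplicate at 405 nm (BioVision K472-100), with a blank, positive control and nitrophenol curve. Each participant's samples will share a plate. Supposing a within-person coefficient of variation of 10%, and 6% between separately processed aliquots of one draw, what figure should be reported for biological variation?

Biological variation should be reported as a coefficient of variation of about 8%. Independent sources of variation add as variances, so the biological component is the square root of (10² − 6²), which is the square root of 64.

The 6% is the appropriate figure to remove because separately processed aliquots capture thawing, pipetting and dilution as well as the reading itself, whereas triplicate wells capture only the last steps. Keeping each participant on one plate excludes plate differences from the within-person comparison.

Standing time before freezing could pass for biological variation if the enzyme decayed appreciably on the bench. However, carbonic anhydrase is a stable enzyme held inside intact red cells, and four hours at room temperature should change it very little relative to 8%.

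The estimate will be given with a confidence interval, alongside the analytical and total figures. The sulthiame study will be sized on the total within-person figure of 10%, since its measurements will also contain assay error if it uses one aliquot per visit.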